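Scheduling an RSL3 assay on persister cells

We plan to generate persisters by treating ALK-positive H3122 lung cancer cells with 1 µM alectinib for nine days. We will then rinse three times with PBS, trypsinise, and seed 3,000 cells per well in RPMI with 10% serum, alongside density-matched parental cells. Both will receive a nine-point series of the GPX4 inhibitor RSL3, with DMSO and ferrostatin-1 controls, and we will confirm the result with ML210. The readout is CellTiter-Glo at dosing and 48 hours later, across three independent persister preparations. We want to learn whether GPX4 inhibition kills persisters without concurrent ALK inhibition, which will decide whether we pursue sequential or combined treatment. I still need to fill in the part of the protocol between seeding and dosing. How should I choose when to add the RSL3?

The gap between removing alectinib and adding RSL3 could decide your result, because the persister state is reversible. Waiting longer allows residual drug to clear and cells to recover from trypsin, but it also lets them resume cycling and potentially lose their dependence on GPX4. A routine overnight attachment might land on either side of that change, and a negative result could send you towards combination treatment when a prompt switch would have worked.

Dosing immediately has the opposite problem. Three rinses remove alectinib from the medium, but a lipophilic drug can linger inside cells, so early killing might still reflect concurrent ALK inhibition. Freshly trypsinised cells with few contacts may also be unusually prone to ferroptosis. Your density-matched parental cells should largely account for the handling, provided they are replated together. Ferrostatin-1 and ML210 address nonspecific RSL3 toxicity, and the reading at dosing helps separate cell loss from slower growth. None of these tells you how long the vulnerability lasts.

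I would expect sensitivity to fade over days, though I cannot predict the rate in H3122 with any confidence. It could even rise briefly as metabolism restarts. Since the cells will also keep changing during the 48-hour exposure, no single starting time can settle your question.

I would make the interval an experimental variable. Seed each preparation into parallel plates and add RSL3 at about 4, 24, 48 and 96 hours after washout, each with its own baseline reading and parental cells at comparable density on the day, since crowding can itself protect against ferroptosis. Include identically replated persisters kept in 1 µM alectinib, which gives you the direct comparison with combined treatment. Also check phospho-ALK in sister cultures at each dosing time, so you know when inhibition has actually ended.

If selective, ferrostatin-rescuable killing persists after ALK signalling returns, sequential treatment is worth pursuing, and you will know roughly how long the window stays open. If it disappears as signalling recovers but holds in the cells kept on alectinib, pursue the combination.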